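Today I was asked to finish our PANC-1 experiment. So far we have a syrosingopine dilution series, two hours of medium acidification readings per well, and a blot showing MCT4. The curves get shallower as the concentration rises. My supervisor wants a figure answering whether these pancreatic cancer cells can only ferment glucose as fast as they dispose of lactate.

Plotting these slopes against dose won't answer that. Efflux is permeability, P, times the transmembrane difference in [H⁺][lactate], so accumulating lactate may restore output later. Meanwhile, a drop of 0.1 in intracellular pH (pHi) could remove about a fifth of flux by itself. I need sustained flux, P and pHi together.

First, I'll read pHi at every concentration with calibrated cSNARF1, favouring those that leave it alone.

Second, I'll bathe dye-loaded cells in 30 mM lactate for five minutes and switch to lactate-free solution, with drug in both. The switch must be fast or I'll underestimate P. Efflux is the initial pHi slope times intrinsic buffering capacity, which I'll get separately from stepwise ammonium removal. Dividing by [H⁺]in[lactate]in gives P, taking internal lactate as 30 mM × 10^(pHi − bath pH). I'll repeat this after prolonged treatment in case another transporter isoform appears.

Third, I'll record for 16 hours, including early points, and compare slopes after any lag. Starting pH, buffering, volume and density must match. For acidification I'll use 2 mM each of HEPES and MES, sum pH changes times buffering capacity, and verify against final lactate. Plates used only for lactate get strong buffering and pH checks, since acidic medium drags pHi down.

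Fourth, I'll confirm accumulation. Washing loses lactate, so I'll use protein lactylation as an indirect marker, with lactate-supplemented and galactose-fed controls. I'll also test whether added L-lactate slows glycolysis, as it does in mouse T cells.

Finally, I'll plot relative flux against relative P. Flat means compensation, and proportional at constant pHi supports export limitation. If pHi falls, I'll vary medium pH without drug to see whether acidity explains the loss. Low-chloride medium, which raises pHi, can separate internal from external effects.

Pancreatic lines can compensate, but reports conflict, and breast cancer and osteosarcoma output can remain lower, so ours needs checking. My answer won't cover near-total blockade or growth.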